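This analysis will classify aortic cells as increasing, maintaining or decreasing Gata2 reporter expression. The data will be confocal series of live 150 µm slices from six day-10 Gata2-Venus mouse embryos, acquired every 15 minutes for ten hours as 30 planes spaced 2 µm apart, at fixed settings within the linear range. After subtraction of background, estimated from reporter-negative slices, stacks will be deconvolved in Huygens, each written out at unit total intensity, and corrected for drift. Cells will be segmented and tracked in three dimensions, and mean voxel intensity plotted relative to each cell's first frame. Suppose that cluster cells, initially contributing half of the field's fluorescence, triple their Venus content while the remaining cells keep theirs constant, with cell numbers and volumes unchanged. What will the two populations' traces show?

Writing each stack at unit total intensity makes every voxel a share of that frame's fluorescence. Deconvolution itself approximately conserves signal and, with fixed settings, should not create large trends, but this rescaling will. If the field starts at 100 units, the cluster cells rise from 50 to 150 while the others stay at 50, so the total doubles. The clusters' share moves from 50% to 75%, and the others' share falls from 50% to 25%.

Relative to the first frame, cluster traces will therefore rise to only 1.5, and the constant cells will fall to 0.5 and be wrongly classified as decreasing. Dividing by each cell's first frame cannot repair this, because the scale factor changes with time.

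We will instead export floating-point stacks without per-stack normalisation, or multiply each by its original background-subtracted total. Selected traces will be checked against the undeconvolved images, and cells will be classified only after the scale is restored, when the clusters should reach 3 and the remaining cells stay at 1.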